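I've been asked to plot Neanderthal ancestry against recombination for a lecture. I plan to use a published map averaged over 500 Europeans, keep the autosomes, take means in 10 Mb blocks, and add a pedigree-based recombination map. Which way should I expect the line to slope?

My ancestry values are detections, and I'm plotting them against something that affects detectability. That can manufacture a trend, because whatever is easier to see looks more abundant. Neanderthal tracts are longer where recombination is low, which is probably why some callers and thresholds give negative correlations at tens to hundreds of kilobases. Callers barely agree with each other down there.

But that reversal needs fine-scale variation to be driving the comparison, and my blocks average it away. Above several megabases, the maps agree well and their correlations with recombination are positive. So I expect an upward slope with plenty of scatter, as selection against introgression predicts. I'll use the published map and draw the plot as planned.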